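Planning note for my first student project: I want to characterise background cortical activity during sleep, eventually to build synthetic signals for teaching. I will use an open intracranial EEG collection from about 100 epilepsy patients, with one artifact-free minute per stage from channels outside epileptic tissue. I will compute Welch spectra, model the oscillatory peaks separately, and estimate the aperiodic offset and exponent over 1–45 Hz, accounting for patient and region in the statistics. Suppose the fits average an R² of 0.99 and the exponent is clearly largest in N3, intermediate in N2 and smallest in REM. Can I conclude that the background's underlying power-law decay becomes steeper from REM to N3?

Let's start with what could create a false stage difference. One minute gives us a noisy spectrum, but about 100 patients provide plenty of averaging, and our statistics account for patient and region. Epilepsy and medication limit generalisation, though excluding epileptic tissue and comparing stages within patients help considerably. Modelling peaks separately should keep spindles from tilting the line.

That leaves the line itself. By fitting only an offset and exponent, we assume one power law from 1 to 45 Hz. Intracranial spectra commonly have a knee within that range, being fairly flat below it and falling steeply above it. The knee reflects a characteristic timescale, which we have good reason to expect to change as cortex enters slow-wave sleep.

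We can see the consequence by taking power proportional to 1/(k³ + f³), where k is the knee frequency and the true decay exponent is always 3. With the knee at 3 Hz, the log-log slope between our endpoints has a magnitude of about 2.1. At 2 Hz we get 2.4, and at 1 Hz we get 2.8. We have just reproduced the ordering from REM to N3 without changing the underlying exponent at all.

Does an R² of 0.99 protect us? Power falls by orders of magnitude over this range, so almost any descending curve explains most of the variance, and broad fitted peaks can absorb the remaining bend. We could therefore get excellent fits and still build teaching signals that vary the wrong parameter.

So far we can say only that the average 1–45 Hz slope steepens, and the risk that a moving knee explains it is too large to claim more. We should refit the same spectra with a knee term and compare residuals across frequency for both models. We can claim a steeper underlying decay if the exponent ordering survives with the knee free to move.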